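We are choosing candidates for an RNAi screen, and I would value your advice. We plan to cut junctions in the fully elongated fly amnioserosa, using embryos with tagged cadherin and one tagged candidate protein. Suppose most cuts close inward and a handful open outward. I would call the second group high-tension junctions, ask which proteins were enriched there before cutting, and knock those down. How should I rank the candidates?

Your high-tension group would be defined by a handful of outward movements, with no view of the nuclei beneath them. In this tissue, inward movement is usual, and occasional outward movement goes with cutting an underlying nucleus. That comes from cases noticed to coincide, without a deliberate test, but it is reason enough to fix the grouping first. You could otherwise spend a screen on proteins that merely sit above nuclei.

Add a nuclear marker in a separable colour. Many nuclei run under neighbouring cells, and the laser can injure them while focused on a junction. Acquire stacks at 0.3 µm intervals, mark each cut as a hit or a miss, and compare projections at 0.8 s before and 4.8 s after firing. Use uncut tissue for drift and germband cuts for genuine recoil.

Expect the outward group to shrink when you remove hits, and postpone the screen if it empties. Rank candidates only by their enrichment at outward-moving versus inward-moving junctions among cuts that left nuclei intact.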